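Whatever one claimant takes from a fixed supply, another goes without. I met this twice in today's reading. On test strips that use one antibody for both detection and capture, extra detector can fade the line, probably by covering the sites on the target that the capture antibody needs.

In peptide searches, each spectrum is awarded to one sequence. Doubtful predictions left in the database can outscore the true peptide, and deleting those matches afterwards doesn't bring it back. They have to be excluded before the search.

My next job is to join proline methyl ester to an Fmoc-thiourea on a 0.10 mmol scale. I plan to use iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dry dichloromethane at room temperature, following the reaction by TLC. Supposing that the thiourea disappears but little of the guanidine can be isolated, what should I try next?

My fixed supply is the carbodiimide made from the thiourea. Proline's NH needs it, as the true peptide needs its spectrum, but TMP has an NH too. If TMP gets there first, I could wrongly write off proline as unreactive. The strip suggests lowering the dose, but a strip can't do without its detector, whereas I can exclude my rival altogether.

With morpholino amines, TMP is known to trap the carbodiimide despite its bulk, giving the major side products. For proline that's only a suspicion, so I'd look in the crude for a neutral mass of thiourea plus 107.16 Da, and also for product minus methanol (32.03 Da), since the guanidine can cyclise onto the ester, a separate loss that removing TMP wouldn't cure. Then I'd switch to N-ethylmorpholine, which is tertiary and forms no stable adduct. In the morpholino coupling, a large excess improves the yield and leaves Fmoc on. I'd start with 0.11 mmol of amine, add 0.12 mmol of iodine and 1–2 mmol of N-ethylmorpholine, and put the thiourea in last.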